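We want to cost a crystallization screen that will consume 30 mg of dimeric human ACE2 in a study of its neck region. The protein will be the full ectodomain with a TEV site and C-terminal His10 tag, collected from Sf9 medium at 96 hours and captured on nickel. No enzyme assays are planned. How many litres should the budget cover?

Recovered protein is roughly volume × secreted concentration × fraction still tagged. Wild-type ACE2 secretes normally, but its carboxypeptidase activity removes its own tag, shrinking the last factor. Improving expression leaves that loss untouched.

Obstructing the substrate pocket with T371W preserves the tag and the dimer, giving about 10 mg/L. Adding 1 mM EDTA also protects the tag, but gives at most 1 mg/L with either sequence, so reserve it for wild type that you will reactivate with zinc.

Thus 30 mg requires about three litres versus at least thirty. Budget three litres of T371W without EDTA, plus a margin.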